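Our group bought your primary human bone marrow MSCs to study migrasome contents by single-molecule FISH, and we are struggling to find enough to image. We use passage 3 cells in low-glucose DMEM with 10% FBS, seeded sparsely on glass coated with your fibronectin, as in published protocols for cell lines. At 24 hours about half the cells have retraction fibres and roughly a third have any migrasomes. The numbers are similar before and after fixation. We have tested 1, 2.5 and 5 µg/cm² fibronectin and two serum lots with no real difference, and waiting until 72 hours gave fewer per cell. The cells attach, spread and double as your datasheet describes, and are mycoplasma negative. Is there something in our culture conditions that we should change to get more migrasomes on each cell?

Yes, try poly-L-lysine instead of our fibronectin. Primary MSCs also form migrasomes without migrating, as their edges retract, and poly-L-lysine tends to give more per cell, probably by anchoring fibres more firmly. Your yield is normal for fibronectin, your cells sound healthy, and further fibronectin or serum testing is unlikely to help.

Coat at 5 µg/cm² (0.2 mL of 50 µg/mL for 2 cm²). The gain is uncertain, so compare median counts against fibronectin, with over 50 cells per coating in each of three experiments. Keep fibronectin if you need a physiological matrix.

Seed several coverslips at about 1,000 to 2,000 cells/cm² and fix at about 24 hours. Stain with fluorescent WGA at about 1 µg/mL, tile scan at 20x, and revisit only the positive cells at high magnification, imaging their whole perimeter. Even a 0.5 cm² scan should contain over 150 of them.

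Count one marked field again after hybridisation, since permeabilisation and washing can strip migrasomes that survived fixation. If you lose many, use 70% ethanol instead of detergent, add liquids slowly at the edge, and never let the glass dry. Expect many migrasomes to have few or no copies of a given transcript, so size the experiment from a pilot with an abundant one.

If you still need more per cell, lentiviral TSPAN4-GFP is the best established route, but it may alter the cargo, so confirm key findings in unmodified cells. Comparing two or three donors is the alternative if they must stay native.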